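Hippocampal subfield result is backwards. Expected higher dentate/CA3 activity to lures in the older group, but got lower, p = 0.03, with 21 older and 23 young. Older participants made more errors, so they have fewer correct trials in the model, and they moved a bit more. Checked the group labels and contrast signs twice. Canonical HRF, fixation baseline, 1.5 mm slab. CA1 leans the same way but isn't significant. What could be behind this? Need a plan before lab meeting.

My first suspect is the fixation baseline, since hippocampal activity during rest can differ with age. Motion, atrophy and HRF mismatch come next. Fewer trials mainly add noise.

1. Compare correctly rejected lures with novel foils or hits. If all conditions are equally reduced against fixation, as CA1 might hint, suspect baseline or vascular differences.
2. Censor high-motion volumes and compare motion-matched groups.
3. Check individual masks for CSF and misregistration, and covary for subfield volume. Outlines this small might affect the groups unequally, so see whether the effect's direction and rough size hold with both individual and template masks, keeping the voxel selection rule fixed.
4. Plot FIR time courses, and use a flexible HRF if older responses lag.
5. Subsample to equal trial counts, and also model all lures to check selection by accuracy.

Do the first two before lab meeting. If the reduction survives, present it as tentative but plausible, since hyperactivity isn't universal in ageing.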